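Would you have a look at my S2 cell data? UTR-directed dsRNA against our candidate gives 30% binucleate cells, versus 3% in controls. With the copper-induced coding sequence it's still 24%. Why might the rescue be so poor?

My best bet is that too few cells express the construct. The dsRNA reaches nearly every S2 cell, whereas transient transfection often reaches only 10 to 30%, and even stable pools are patchy. Full rescue in a fifth of the cells would give almost exactly your 24%. Stain for the protein or its tag and score positive and negative cells separately. If the positives approach 3%, the rescue works, and you can gate on them or select a stable line.

Next is timing, because cells that have already failed cytokinesis stay binucleate. Add copper a day before the dsRNA and maintain it throughout.

If expressing cells still fail, suspect the level or the construct. Try 0, 50, 200 and 500 µM CuSO4, with and without dsRNA, and blot alongside. The metallothionein promoter is leaky, and too much of a cytokinesis protein can itself cause binucleation. Check that the construct carries none of the targeted UTR, then try moving or removing any tag, or using another isoform. If your candidate belongs to an obligate complex, also try co-expressing its partner, with a partner-only control, since the endogenous supply may be too small to stabilise the added protein.

That leaves an off-target effect, which you can test in the same run with a second, non-overlapping dsRNA. If it depletes equally well without producing binucleates, distrust the first. If it reproduces the phenotype but no induction level rescues, try a genomic construct with the native promoter and the targeted UTR replaced.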